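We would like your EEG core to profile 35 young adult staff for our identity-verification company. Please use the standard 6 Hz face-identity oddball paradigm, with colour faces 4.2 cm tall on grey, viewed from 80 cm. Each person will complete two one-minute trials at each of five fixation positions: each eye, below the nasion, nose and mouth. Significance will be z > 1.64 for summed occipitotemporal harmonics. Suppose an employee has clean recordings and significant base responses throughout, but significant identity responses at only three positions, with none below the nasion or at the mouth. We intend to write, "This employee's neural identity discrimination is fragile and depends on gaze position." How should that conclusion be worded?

A z-score tells us how far a response stands above the noise at neighbouring frequencies. Falling below 1.64 means the response was not detected, which is different from its being absent. Scores of 1.9 and 1.4 receive opposite labels although they are practically indistinguishable. Showing dependence on gaze would require a direct, repeatable difference between positions.

The clean recordings and significant base responses make bad electrodes or a failure to watch the screen unlikely. However, the base response reflects general visual stimulation and is usually much larger than the identity response. It can be obvious while two minutes of data leave the smaller signal near threshold.

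The stimulus matters here too. A face 4.2 cm tall at 80 cm spans only 3 degrees, which is small for this paradigm and may weaken identity responses everywhere. Suppose, for illustration, that an identical response at every position were detected 70 percent of the time. Two or more misses out of five would then occur in nearly half of people, with no gaze effect at all.

Could the particular pattern rescue the claim? A weaker response at the mouth is plausible, but just below the nasion is normally a favourable position, and here it lies within about a degree of the successful eye and nose positions. That fits measurement noise better than a real gap. Nor does anything in this design connect missed detections with everyday ability, so "fragile" has no support.

Write: "Identity-discrimination responses were detected at three of five fixation positions. With small faces and two minutes of recording per position, non-detection below the nasion and at the mouth may reflect limited sensitivity. These results do not establish gaze dependence or impaired face recognition." I am confident the original sentence is unsupported, although a real gaze effect remains possible.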